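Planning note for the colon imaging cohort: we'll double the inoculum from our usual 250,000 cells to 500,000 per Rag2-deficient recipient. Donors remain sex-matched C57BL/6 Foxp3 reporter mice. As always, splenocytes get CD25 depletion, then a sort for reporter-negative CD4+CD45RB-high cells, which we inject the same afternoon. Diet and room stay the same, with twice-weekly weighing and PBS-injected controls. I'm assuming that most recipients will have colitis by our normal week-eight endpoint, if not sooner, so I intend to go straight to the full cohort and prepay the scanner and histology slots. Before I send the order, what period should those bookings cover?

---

The only change is from 250,000 to 500,000 naive cells, and both doses lie within the ordinary range for transfer colitis. Could doubling nevertheless delay disease? It doubles any contaminating regulatory cells, but their ratio to effectors stays the same, and CD25 depletion followed by a reporter-negative sort should leave very few. Some transferred cells will become regulatory in the host, and more founders may each divide somewhat less, but I would not expect either effect to protect mice at this dose.

Next I consider whether the preparation does anything besides purify. Residual CD25 antibody could in principle affect activated cells, but washing and sorting should leave negligible amounts. Antibody against CD45RB can modulate T cell function, yet staining with it is routine in this model, including at 500,000 cells. Some Foxp3 reporter alleles alter regulatory function, but these are the same donors that underlie the existing timeline. A larger sort means more time on ice, though injection that afternoon keeps the likely loss of viability small.

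Sex matching removes the concern about male antigens, and keeping the diet and room limits shifts in microbiota, which is usually the main source of variable onset. I find nothing here that would justify a pilot or a later endpoint. I am fairly confident that most recipients will have colitis by week eight. Onset may come a little earlier, although doubling the inoculum amounts to only one cell division, so I would not expect a dramatic shift.

I would go ahead with the full cohort and book the scanner for weeks four through eight, plus any usual baseline session. Histology should be booked for the week-eight harvest, with processing running into week nine. Any mouse that reaches a humane endpoint earlier on the twice-weekly checks can have its colon fixed and embedded for that same batch.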